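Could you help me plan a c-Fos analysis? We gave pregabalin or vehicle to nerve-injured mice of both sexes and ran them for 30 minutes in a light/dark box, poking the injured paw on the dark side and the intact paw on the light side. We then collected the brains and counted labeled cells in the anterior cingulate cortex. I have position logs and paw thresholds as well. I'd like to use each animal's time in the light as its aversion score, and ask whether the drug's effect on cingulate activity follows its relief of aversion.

Your brain analysis depends on that score measuring learned avoidance, so establish this in each sex first. The same procedure can drive males toward the light and leave females unmoved, with little difference in their totals. You could end up relating c-Fos to mere chamber preference in half the mice, while roughly halving the apparent behavioral benefit.

Start by rebuilding the score. Divide each log into six five-minute bins, without accumulating them, and plot individual percentages of time in light by sex and treatment. Take the final bin minus the opening bin as the animal's shift. Fit the binned values with a mixed model containing treatment, sex, bin and all interactions, with mouse as a random effect. A sex-by-bin interaction argues against combining the sexes, but a nonsignificant one in small groups is no clearance.

Next comes the decision that matters most. Within each sex, vehicle mice should spend most of the session in the dark and progressively leave it. Judge this from their average shift, its confidence interval and the count of mice that increase. Combine the sexes only if both meet that standard in a similar way. For a sex that does not, present the behavior and cell counts, but state that relief of aversion is inconclusive.

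Where controls did learn, compare pregabalin and vehicle shifts directly and give an interval for the difference. Then relate c-Fos to shift, accounting for treatment. Inspect crossings for sedation, bearing in mind that they can rise with time in light. Examine thresholds in both sexes too, since sensory relief can explain lower avoidance and can occur where avoidance never develops.

Failure in females is sparsely documented and unexplained, so it is no reason to drop them or assume they feel less pain. If you see it, pilot prior training confined to each chamber, with sham and unstimulated controls, and use that variability to size the next tissue cohort.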